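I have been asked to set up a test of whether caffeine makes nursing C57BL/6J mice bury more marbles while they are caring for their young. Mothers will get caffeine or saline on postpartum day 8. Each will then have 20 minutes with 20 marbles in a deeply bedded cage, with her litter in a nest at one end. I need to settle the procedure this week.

Most people would simply leave the family together and compare counts. Is there any reason for me to do otherwise?

With pups present, these dams bury about one marble in 20, at home or in a new cage. That ruins an experiment looking for a decrease. If I were testing repeated low-dose citalopram, I would need to remove the litter to see burying fall, and I could not lean on virgin females, in which that regimen has no detectable effect.

But I am looking for an increase, and specifically one during pup care. A control score near one leaves about nineteen marbles of room. Taking the pups out would raise the baseline and answer a different question, about burying during separation.

So the ordinary design is right. I will randomize mothers to caffeine or saline, match litter sizes and injection timing, and have a blinded scorer count marbles at least two-thirds covered. The pups stay with their mothers in both groups.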